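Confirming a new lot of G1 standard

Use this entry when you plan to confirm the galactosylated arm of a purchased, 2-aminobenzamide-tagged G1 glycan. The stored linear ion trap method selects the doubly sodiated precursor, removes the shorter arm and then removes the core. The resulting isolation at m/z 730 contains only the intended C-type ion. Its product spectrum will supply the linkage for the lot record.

1. Run the stored method unchanged. The 1→6 pattern shifts toward the 90 Da loss when the 3-arm leaves last, but here the core leaves last and the ion is isolated cleanly, so the ordinary reference holds.
2. Read m/z 670, 640 and 610, since these losses of 60, 90 and 120 Da distinguish the linkages.
3. Enter 1→6 for a ratio of 5 : 3.5±1 : 1±0.5, or 1→3 if m/z 640 is at least five times each other peak.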